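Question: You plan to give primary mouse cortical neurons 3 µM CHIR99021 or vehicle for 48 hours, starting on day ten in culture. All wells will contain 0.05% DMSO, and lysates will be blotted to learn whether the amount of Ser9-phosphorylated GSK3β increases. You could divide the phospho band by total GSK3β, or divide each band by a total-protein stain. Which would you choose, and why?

Model answer: Solvent effects are the usual worry, but every well receives the same DMSO concentration, so they cannot explain a difference.

What matters more is that the first method measures a part against its whole, while the treatment acts on that whole. If the whole changes size, the share no longer tracks the amount. Antigen presentation offers an example. Degrading an abundant protein can increase surface display of its fragment and also the total of the MHC molecule carrying it, probably because fragment supply is limiting. Dividing by that total hides some of the increase.

Total GSK3β occupies the same position, but would probably move the other way. A loss would lift the ratio, and could be mistaken for accumulation of phosphorylated protein.

I would choose the stain. CHIR99021 is known to lower total GSK3β, beyond inhibiting it, in SH-SY5Y cells at 10 µM for 24 hours. That justifies suspecting a fall in mouse neurons, though not assuming one. In several independent cultures, I would normalise total GSK3β and phospho-Ser9 separately to the stain and calculate each fold change over matched vehicle, which should reveal whether the total moves. I would confirm treatment by increased β-catenin with comparable loading, without requiring equal GSK3β, and report an increase only if the normalised phospho band rises.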